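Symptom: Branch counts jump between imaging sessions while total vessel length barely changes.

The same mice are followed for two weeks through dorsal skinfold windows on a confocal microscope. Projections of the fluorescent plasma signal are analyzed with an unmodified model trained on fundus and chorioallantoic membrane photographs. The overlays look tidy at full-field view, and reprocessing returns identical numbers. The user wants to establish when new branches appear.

Likely cause: The model may be filling very thick vessels with a mesh of imaginary small ones and counting individual forks several times. Tiny connections contribute almost no length, which lets counts climb to around tenfold the manual value with little else looking wrong. A vessel that dilates between sessions could therefore appear to sprout. Identical reruns prove only that the program is deterministic.

Diagnosis:

1. Write down which vessels qualify, including whether capillaries do, and compare methods on that basis.
2. Pull projections spanning sessions, groups and vessel widths. Crop the thickest vessels, and add a fine-vessel crop for comparison.
3. Ask a single rater to mark junctions and trace lengths with the overlay hidden.
4. Turn the overlay on and magnify the thickest vessels first. This is the decisive check. A correct trace runs once down the middle and forks only at real branches. Rings, rungs and parallel lines within the lumen are errors.
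5. Look next for multiple markers on one fork, then for traced artifacts, and finally for missed branches. Log all four kinds of error separately.
6. Compute automated/manual for each crop. Plot manual minus automated against the mean of the two, separately for branches and length. If the points slope downward, the surplus grows with the count and no fixed subtraction will remove it.

Remedy: When false junctions are frequent, or vary by session or group, count manually, retrain, or change to length once it has been validated. Allow about twelve minutes per image for manual tracing. Relative changes may remain usable if the ratio holds steady across sessions and groups. Merging markers or filtering junctions inside wide vessels is untested, so verify any such fix on fresh images.

Limits: This explanation rests on sparse, largely visual evidence, and capillaries omitted by a rater can also widen the gap. Measure your own discrepancy, and never use tenfold as a correction factor.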